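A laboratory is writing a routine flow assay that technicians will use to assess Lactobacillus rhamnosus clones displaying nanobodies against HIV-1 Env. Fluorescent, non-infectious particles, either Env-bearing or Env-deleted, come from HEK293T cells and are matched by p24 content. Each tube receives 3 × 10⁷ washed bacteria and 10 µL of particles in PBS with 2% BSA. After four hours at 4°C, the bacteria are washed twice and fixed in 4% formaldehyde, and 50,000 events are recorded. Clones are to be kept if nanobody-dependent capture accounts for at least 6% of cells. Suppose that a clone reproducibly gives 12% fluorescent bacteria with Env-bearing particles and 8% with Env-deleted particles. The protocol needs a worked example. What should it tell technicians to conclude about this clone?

Subtracting 8% from 12% gives 4%, which suggests rejection. Counting error does not threaten that difference, given 50,000 events and reproducible results. Allowing for independent overlap between specific and background binding raises it only to about 4.3%. Fixation follows washing and is the same in both tubes, so it is also an unlikely source of error.

The important question is whether 8% represents the binding that Env-bearing particles would show without the nanobody. A particle can remain free and be washed away, attach to the nanobody, or stick elsewhere on a bacterium. Deleting Env removes the intended target, but it also removes a heavily glycosylated protein from the particle surface. Env could bind the bacterial wall directly, in which case even the 4% would overstate nanobody capture. Alternatively, Env-deleted particles could be stickier, making 8% too large a deduction. Matching p24 equalizes capsid protein, but does not establish equal stickiness or brightness.

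The binding routes also draw on the same supply. If particles are limiting among 3 × 10⁷ bacteria, those captured by nanobody are unavailable for background binding, whereas Env-deleted particles face no such competition. The stated volume does not reveal whether this occurs. None of these effects has been demonstrated, but the margin is small: a true background of 6% instead of 8% would change the decision. Crediting the whole 12% to the nanobody would be equally unsupported.

The worked example should therefore read: “This clone shows an Env-associated excess of four percentage points, but nanobody-dependent capture has not been determined. Hold it and repeat alongside the same strain displaying an irrelevant nanobody, giving both Env-bearing particles at a dose shown to be in excess. Keep the clone if it exceeds that control by at least six percentage points.” Confidence is high that the present two tubes cannot settle the criterion, while the clone could still pass or fail.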